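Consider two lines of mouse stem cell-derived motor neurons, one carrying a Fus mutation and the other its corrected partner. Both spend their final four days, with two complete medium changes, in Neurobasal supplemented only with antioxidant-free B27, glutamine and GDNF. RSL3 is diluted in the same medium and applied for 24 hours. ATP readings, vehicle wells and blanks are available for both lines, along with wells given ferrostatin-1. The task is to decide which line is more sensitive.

This medium has no added thiol. When β-mercaptoethanol is present during treatment, it can hide RSL3 killing despite antioxidant-free B27. Laboratories differ on that effect, so anyone using the additive should compare cultures with and without it. Here neither the cultures nor the dilutions contain it, and the ordinary analysis applies.

For each line, calculate viability as 100 × (treated − blank) / (vehicle − blank), plot it against log dose and fit the EC50. Confirm that ferrostatin-1 prevents the death. The line with the reproducibly lower EC50 is the more sensitive.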